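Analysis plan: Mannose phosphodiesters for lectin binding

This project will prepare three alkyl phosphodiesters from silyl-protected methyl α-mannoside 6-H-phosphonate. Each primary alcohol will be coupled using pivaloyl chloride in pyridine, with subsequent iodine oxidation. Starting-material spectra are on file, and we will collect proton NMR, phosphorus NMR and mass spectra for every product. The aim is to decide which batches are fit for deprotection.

We first considered whether the solvent threatens the sugar–phosphate linkage. It can when a reactive sugar carries its H-phosphonate at the anomeric position, where pyridine may substitute for the activated group and form an N-glycosyl pyridinium salt. Such substrates warrant 2,6-lutidine in both stages and a day-long coupling. Our phosphorus is at position 6, and the anomeric centre is a stable methyl glycoside. We will therefore retain pyridine and assess the batches routinely.

1. We will examine an aliquot by ³¹P NMR after about ten minutes and oxidise once the starting monoester is consumed.
2. After oxidation, we will require loss of the large one-bond P–H splitting and appearance of a phosphate diester resonance close to zero ppm.
3. We will confirm the expected mass and integrate the alkyl, methoxy and silyl protons. The anomeric proton should show no phosphorus coupling.
4. Batches meeting these criteria will proceed, while those with extra phosphorus signals will be repurified.

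If conversion is poor, we will check for moisture and degraded acid chloride first.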